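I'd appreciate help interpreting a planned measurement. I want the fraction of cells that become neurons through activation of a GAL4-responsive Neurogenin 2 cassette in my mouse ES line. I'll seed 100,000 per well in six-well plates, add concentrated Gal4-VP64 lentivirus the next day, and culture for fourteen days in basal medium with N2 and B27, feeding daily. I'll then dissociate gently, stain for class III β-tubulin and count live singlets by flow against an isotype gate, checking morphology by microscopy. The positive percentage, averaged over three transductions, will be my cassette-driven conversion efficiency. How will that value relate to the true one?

I start by asking what these cells would do if the cassette never switched on. A six-well plate has roughly 10 cm² per well, so they begin at about 10,000 cells per cm², then spend two weeks in N2 and B27 with no stated LIF or other self-renewal support. That is essentially the standard way to differentiate mouse ES cells into neural cells in a monolayer. I would expect neural progenitors within about a week and many class III β-tubulin-positive neurons in the second, without any engineered Neurogenin 2.

Would the planned checks distinguish them? The isotype gate addresses nonspecific staining, and microscopy confirms neuronal shape, but medium-derived neurons are real neurons and pass both. To be negligible, they would have to be a small share of the positive cells. My rough expectation is a background that could reach tens of percent of the culture, depending on the line and crowding, which is comparable to the effect being measured. Concentrated virus might shift survival or differentiation too, though I expect less from that than from the medium.

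I also wonder about losses in the other direction. Induced neurons stop dividing while other cells keep multiplying, and dissociation preferentially loses cells with long processes. Over fourteen days that can be substantial, so the endpoint percentage is not the fraction of starting cells converted, and I cannot assume the errors cancel.

I expect your value to overstate the share of recovered cells that are neurons because of the cassette. I would run the same line in parallel with a matched lentivirus lacking Gal4-VP64, plus untransduced wells, and report the excess over the control virus as the net cassette effect. A transduction marker, absolute cell counts and an earlier reading around days four to six, before most spontaneous neurons appear, would bring you closer to a true conversion efficiency.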